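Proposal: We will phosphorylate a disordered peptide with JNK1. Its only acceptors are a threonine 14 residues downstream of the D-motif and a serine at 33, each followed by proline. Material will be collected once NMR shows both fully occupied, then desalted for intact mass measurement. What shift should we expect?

Review: Targets at different distances along a tether invite the assumption that the nearer reacts first, although local chemistry can overrule proximity. For JNK1 sites roughly 13 to 43 residues downstream, flanks and acceptor dominate, with serine favoured, and position counts chiefly by suppressing upstream sites. Your distant serine may well lead. Other labs' results vary, so check your NMR record before stating any order.

Order could affect the composition of a sample taken partway through, however, and you collect only at completion. Either route gives the same molecule. Proceed as written, compare with untreated peptide, and expect two phosphates at about 80 Da each, a gain of 160 Da.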